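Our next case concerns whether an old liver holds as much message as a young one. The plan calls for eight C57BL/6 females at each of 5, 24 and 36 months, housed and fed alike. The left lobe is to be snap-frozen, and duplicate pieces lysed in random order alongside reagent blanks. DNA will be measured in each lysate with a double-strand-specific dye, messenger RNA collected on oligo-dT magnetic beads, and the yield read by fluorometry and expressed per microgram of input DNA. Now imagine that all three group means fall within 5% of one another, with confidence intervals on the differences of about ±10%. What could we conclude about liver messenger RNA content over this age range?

The quantity measured is recovered polyadenylated RNA per microgram of DNA, so the question is whether equal ratios could conceal a real change in the tissue.

One possibility is that old liver, with more fat and connective tissue, gives up its RNA less efficiently. Since the groups agree, such a bias would have to cancel a true difference. Hiding a 25% increase, for example, would require recovery to fall by about 20%, and the cancellation would have to hold at both older ages. Snap-frozen liver lyses readily, and DNA is measured in the same lysate, so incomplete disruption largely affects both terms together. Capture also tolerates moderate variation in poly(A) tail length. Provided the beads are used below capacity, a small recovery difference is conceivable, but a large and neatly compensating one is unlikely.

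The denominator also deserves thought. Mouse hepatocytes tend to become more polyploid with age, and old liver can accumulate immune cells, so a microgram of DNA need not represent the same number or mixture of cells. A hepatocyte with twice the DNA and twice the message would leave the ratio unchanged. This matters for a claim about content per cell, but it does not distort content per genome, which is what the design measures.

The supported conclusion is that liver messenger RNA content per unit DNA is essentially maintained from 5 to 36 months in these females, with the oldest group necessarily representing long-lived survivors. The intervals exclude differences much beyond 10 to 15%, making this positive evidence against a substantial age-related loss, although smaller changes remain possible. The finding concerns the bulk pool in the left lobe. Individual transcripts and turnover could still change, and a total for the whole organ would also require liver mass and DNA per gram.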